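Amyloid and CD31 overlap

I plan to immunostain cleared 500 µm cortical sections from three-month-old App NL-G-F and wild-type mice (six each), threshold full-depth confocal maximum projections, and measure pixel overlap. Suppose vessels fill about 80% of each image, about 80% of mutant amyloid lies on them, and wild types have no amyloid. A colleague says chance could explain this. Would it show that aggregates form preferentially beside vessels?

I'll follow one deposit from the cortex to the final number. It forms at some distance from a vessel, and fixation and clearing should largely preserve that relationship. Antibodies then have to reach it, and light has to get back out. Poor penetration could leave central deposits uncounted, but that would mainly change which depths are sampled, unless the two stains behaved very differently.

The confocal stack still records where the deposit sits in three dimensions. The maximum projection then discards its depth, so a plaque can land on a vessel that was hundreds of micrometres above or below it. Cortical vessels occupy only a few percent of tissue volume, yet here they cover 80% of the flattened image. Thresholding finally turns each of those coincidences into an overlapping pixel.

How much overlap would chance have to supply? If vessels cover 80% of the image, randomly placed amyloid will fall on them about 80% of the time. That is the entire observed value, giving an enrichment of about 1.0. The wild types support the specificity of the amyloid stain, but with no deposits they cannot provide a baseline for where deposits land.

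So I agree with your colleague that this would not show preferential formation beside vessels. It wouldn't exclude a real association either, because the projection has removed the information needed. I'd return to the original stacks, segment both signals in three dimensions at depths with even staining, and measure each deposit's distance to the nearest vessel surface. Within each mouse, I'd compare those distances with same-sized deposits placed randomly in the same cortical layers, keeping vessel-wall amyloid separate from parenchymal plaques. Consistently shorter distances would show preferential location. A claim about where aggregates form would need further evidence, such as the same preference among the smallest, earliest deposits or imaging over time.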